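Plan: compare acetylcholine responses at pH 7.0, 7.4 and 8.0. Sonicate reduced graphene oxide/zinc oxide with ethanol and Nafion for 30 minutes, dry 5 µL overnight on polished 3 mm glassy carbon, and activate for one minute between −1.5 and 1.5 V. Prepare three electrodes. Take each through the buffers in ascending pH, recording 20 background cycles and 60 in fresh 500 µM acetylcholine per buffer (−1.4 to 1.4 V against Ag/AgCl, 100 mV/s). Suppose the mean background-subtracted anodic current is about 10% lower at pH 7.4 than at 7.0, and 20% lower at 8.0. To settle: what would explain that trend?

Running one electrode through a series of buffers works when its surface is stable or renewable, as with bare glassy carbon in a moderate window. I need to ask whether this coating stays the same. Each cycle covers 5.6 V and takes 56 seconds, so each buffer takes about 75 minutes. Acetylcholine is measured during cycles 21–80 at pH 7.0, 101–160 at pH 7.4 and 181–240 at pH 8.0.

That is nearly four hours at harsh limits. Near −1.4 V, zinc oxide can be reduced and the zinc stripped on the return sweep. Near +1.4 V, the graphene oxidises, and local acid from water oxidation can dissolve zinc oxide. Gas may also loosen the film. I would need a loss of only about 0.13% per cycle to produce the whole trend, which is very plausible here. Background subtraction cannot restore lost sensitivity, and all three electrodes share the same order. Acetylcholine also has no readily oxidised group, so some of the apparent response could be background drift between recordings.

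Could alkaline hydrolysis be removing the analyte? It is faster at pH 8.0, but I would roughly estimate a percent or so per hour at room temperature, far too little in fresh solutions. A real pH effect on the surface remains possible, though equal losses over equal numbers of cycles are just what wear could give.

My likeliest explanation is therefore cumulative degradation or fouling of the coating, and this design cannot separate that from pH. I would run an electrode through the same three blocks entirely at pH 7.0, return the used ones to pH 7.0, and run an acetylcholine-free sequence to measure drift. A similar decline at constant pH, with no recovery on return, would confirm ageing. For the pH comparison itself, I would use fresh electrodes for each buffer and far fewer cycles.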